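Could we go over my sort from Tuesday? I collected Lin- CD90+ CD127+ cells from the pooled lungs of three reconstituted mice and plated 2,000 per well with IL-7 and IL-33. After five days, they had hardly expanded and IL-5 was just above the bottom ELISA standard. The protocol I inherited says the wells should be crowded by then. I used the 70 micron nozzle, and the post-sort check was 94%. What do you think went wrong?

I'd suspect sort stress first, since the 70 micron nozzle's high pressure can be hard on freshly digested ILC2s, and 94% purity says nothing about survival.

1. Use the 100 micron nozzle at about 20 psi, collect into cold complete medium and check viability the next morning. Extensive early death implicates the sort or digest.
2. Your gate also admits other ILCs and stray T cells. Add ST2, include CD5, TCRs and NK1.1 in the dump, and check GATA3 on an aliquot.
3. If cells survive but sit idle, try fresh cytokines at 10 to 20 ng/ml in round-bottom wells, and add IL-2.

Run ordinary B6 lung ILC2s alongside. If only those grow, look at your chimeras' reconstitution or donor genotype. In poorly reconstituted Rag2-/- Il2rg-/- hosts, your gate could collect immature host cells lacking ST2, the IL-33 receptor. Not every lab sees these, so stain an untransplanted host. Also check whether the protocol assumed IL-33-treated mice, as naive cells can need seven to ten days.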